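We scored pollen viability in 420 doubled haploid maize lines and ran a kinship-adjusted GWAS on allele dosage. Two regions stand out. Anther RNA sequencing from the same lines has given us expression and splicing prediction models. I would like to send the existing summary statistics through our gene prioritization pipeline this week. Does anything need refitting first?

An allele can change RNA with each copy yet harm fertility only in homozygotes. Additive testing then loses power because heterozygotes are not intermediate, and recessive statistics become the better input for gene mapping. Your doubled haploids have no heterozygotes, however, so additive and recessive codings give equivalent tests. Nothing needs refitting. Pass your existing statistics to S-PrediXcan for expression and splicing, apply Bonferroni correction to each separately, and run coloc.abf around both peaks. Keep significant genes whose PP.H4 exceeds 0.8.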